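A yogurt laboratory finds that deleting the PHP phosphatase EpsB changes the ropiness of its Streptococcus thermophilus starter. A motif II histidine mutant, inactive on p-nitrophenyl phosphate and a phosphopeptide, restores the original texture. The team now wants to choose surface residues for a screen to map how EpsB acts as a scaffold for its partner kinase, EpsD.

The mutant was never tested on EpsD.

**Why does that matter?** Losing a metal-binding histidine can abolish activity on artificial substrates yet spare kinase dephosphorylation, so there may be no scaffold to map. How often this happens is unknown.

**What should precede the screen?** Incubate phosphorylated EpsD with wild type, this mutant, or a motif III arginine-to-alanine mutant. Inactivity means that phosphotyrosine per total EpsD stays at the no-enzyme level after prolonged incubation.

**What would justify mapping?** A mutant passing that test must restore texture while cellular EpsD remains hyperphosphorylated.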